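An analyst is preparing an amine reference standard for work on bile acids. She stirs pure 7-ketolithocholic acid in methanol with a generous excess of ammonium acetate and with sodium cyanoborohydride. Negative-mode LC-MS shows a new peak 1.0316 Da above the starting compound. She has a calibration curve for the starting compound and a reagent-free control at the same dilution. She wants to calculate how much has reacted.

The calculation follows from where each molecule goes. A ketone condenses reversibly with ammonia, and hydride traps the resulting iminium ion as an amine. The net loss of one oxygen and gain of one nitrogen and three hydrogens adds 1.0316 Da. Excess ammonium favors the condensation and discourages the product from reacting with a second ketone.

In natural organic matter, labeling can fall at high reagent doses, for unknown reasons, so a dose series is needed there. Surviving peaks in those mixtures can also conceal ketone-free isomers. This flask, however, started with one pure compound bearing one ketone. Excess ammonium is established practice for such substrates, and the calibrated starting peak measures unreacted ketone directly.

The ordinary calculation therefore applies. Let C0 be the starting compound's concentration in the control and C its concentration after treatment. The amount consumed is proportional to C0 − C, so fractional conversion is 1 − C/C0. The shifted peak supports amine formation, although yield is a separate quantity. She can keep her dose and report that conversion.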